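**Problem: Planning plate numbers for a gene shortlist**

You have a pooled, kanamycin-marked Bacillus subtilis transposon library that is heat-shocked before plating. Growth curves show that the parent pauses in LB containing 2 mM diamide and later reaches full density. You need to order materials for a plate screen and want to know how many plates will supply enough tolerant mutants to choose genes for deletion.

Recovery in broth does not show that a single cell can form a colony at the same diamide dose. A culture probably consumes the compound collectively, while scattered cells on agar face continual resupply by diffusion. At 2 mM, any number of plates could come up empty, so settle the dose first.

1. Pilot fresh LB-kanamycin plates at 0, 50, 100, 200, 300 and 400 µM. Match the screen's heat shock and inoculum, starting with 100 µL of undiluted culture at OD600 near 3.
2. Incubate at 37 °C and choose the dose giving discrete colonies without satellites at 40 hours. Expect roughly a tenth of the broth dose. The window is narrow: half the right amount can admit satellites, and double can prevent growth. If only the controls grow, lower the dose, since waiting longer risks spontaneous mutants.
3. Divide the number of candidates you want by the pilot's colonies per plate at that dose to get your plate order. Using antibiotic-only counts, calculate cells screened = CFU/mL × mL per plate × number of plates. Siblings make this an upper bound on independent insertions.
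4. Pick at 16, 24 and 40 hours onto diamide-free antibiotic plates.
5. Retest everything, because most picks will resemble the parent. Add 10 µL of overnight culture to 200 µL of LB with 2 mM diamide, keeping densities consistent. Include at least three parental wells per plate, and record time to OD600 0.5 over 30 hours.
6. Shortlist mutants more than one standard deviation faster than the parental mean, and rank by mutant time divided by parental time.
7. Map the insertions and test clean deletions at several doses, since rankings can change.

Recalibrate if the strain, medium, pretreatment or plating density changes. Diamide tolerance does not establish tolerance to other oxidants or better production.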